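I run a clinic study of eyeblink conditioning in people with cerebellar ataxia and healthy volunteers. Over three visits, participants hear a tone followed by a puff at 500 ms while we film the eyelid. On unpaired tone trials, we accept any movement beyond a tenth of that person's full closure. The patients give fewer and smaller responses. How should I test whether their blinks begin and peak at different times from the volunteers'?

Compare blinks of like size. Your criterion also accepts slight lid flickers unrelated to the tone, and these will be a greater proportion of the patients' responses. A simple average would draw their latencies toward the center of your scoring window, even if their learned blinks were on time.

Start with a scatterplot of amplitude against latency in each group, using trials with steady baselines. See whether small movements fall anywhere while large ones peak near 500 ms. Scoring footage without stimuli will tell you how often flickers qualify.

Then fit this as your principal analysis, once for onset and once for peak:

`latency ~ diagnosis + amplitude + factor(visit) + (1|person) + (1|person:visit)`

Enter each trial's amplitude without subtracting personal or group means, and use a spline if the trend curves. If patients hardly ever reach the volunteers' amplitudes, the adjustment is unreliable.

Repeat with a higher criterion that clears the flickers, selected blind to diagnosis. A difference remaining among comparable large blinks supports a timing deficit. Present the unadjusted result too, because ataxia may affect size and timing jointly.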